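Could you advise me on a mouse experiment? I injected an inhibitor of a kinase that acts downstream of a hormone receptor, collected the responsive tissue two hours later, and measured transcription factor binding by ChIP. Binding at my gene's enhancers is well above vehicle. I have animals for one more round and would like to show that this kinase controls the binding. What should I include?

Your drug may raise the upstream hormone, which could produce that binding by itself. This is not seen consistently across labs, so test it. Measure the gene's activating and suppressing hormones from 30 minutes to 24 hours, including your two-hour harvest.

Then compare matched vehicles, the hormone at its own peak time, your drug, and a structurally unrelated inhibitor that engages the kinase without raising the hormone. Binding shared by both inhibitors is probably on-target. Binding seen only with the hormone and a hormone-raising drug is probably indirect.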